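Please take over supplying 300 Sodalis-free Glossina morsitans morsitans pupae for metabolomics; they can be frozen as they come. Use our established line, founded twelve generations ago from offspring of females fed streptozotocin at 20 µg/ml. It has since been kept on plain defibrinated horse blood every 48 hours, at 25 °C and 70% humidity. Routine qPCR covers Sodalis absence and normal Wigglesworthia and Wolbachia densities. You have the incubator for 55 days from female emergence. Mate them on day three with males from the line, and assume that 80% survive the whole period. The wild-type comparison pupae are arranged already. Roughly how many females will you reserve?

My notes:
Tsetse produce one larva at a time, so the calendar sets my yield. At 25 °C, a female mated on day three should deposit her first around day 18 to 20, then another every nine or ten days. That puts deposits near days 20, 30, 40 and 50. A fifth is too marginal to count. Larvae pupariate within hours and I can freeze them as they arrive, so I lose no incubator time to pupal development.

Does the line's history undermine that schedule? Streptozotocin damages DNA as well as killing bacteria, and an antibacterial treatment could have harmed Wigglesworthia, whose vitamins support reproduction. That would worry me in treated mothers or their daughters. These flies are twelve generations past exposure, however, and have kept breeding on unsupplemented blood, with Wigglesworthia density routinely checked. I see no basis for a large fertility penalty. Losing Sodalis might shorten life, but the 80% survival figure already accounts for that.

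Wolbachia could matter through incompatibility if cured females were paired with infected males. Here its density is normal and both sexes come from the same line, so that falls away. Defibrinated horse blood every 48 hours is also what this colony already reproduces on, at this temperature and humidity, and I'm changing none of it.

What remains is ordinary reproductive inefficiency. Four pupae from each of the 80% that survive gives 3.2 per starting female, so 94 would just cover 300 if every cycle succeeded. Some females won't be inseminated, some will abort, and a few will deliver their fourth too late. Allowing about 10% for those losses brings the yield to roughly 2.9 and the requirement to about 105. Any pupae left by females that die partway through are a bonus I haven't counted.

I'll reserve 110 females and expect around 320 pupae by day 55. I'm fairly sure that clears the order without a pilot or any additional symbiont testing.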